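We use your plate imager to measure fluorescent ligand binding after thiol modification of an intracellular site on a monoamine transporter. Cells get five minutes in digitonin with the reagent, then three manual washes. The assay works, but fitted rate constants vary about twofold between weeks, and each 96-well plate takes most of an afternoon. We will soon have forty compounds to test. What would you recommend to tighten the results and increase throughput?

The likeliest cause of the drift is variable reagent strength, assuming you use an MTS compound, since these hydrolyze quickly. Dilute single-use frozen stocks immediately before addition. Also standardize cell density, temperature and digitonin lot. Marginal permeabilization can make rates drift by limiting access, even for nominally permeant MTSEA, so titrate digitonin against reagent. Use the lowest dose at which inhibition plateaus and reagent-free cells retain membrane binding.

For throughput, add reagent with a multichannel pipette and stop it in the same order with excess free cysteine, after checking that this does not reverse the modification. Timing then no longer depends on washing, which a gentle plate washer can handle on polylysine-coated plates.

Screen the forty compounds in triplicate at one reagent concentration giving about half-maximal inactivation, which takes roughly four plates with no-reagent controls for compound carryover. Include vehicle and reference inhibitors on every plate, and run full curves only on hits, reporting rates relative to that plate's vehicle.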